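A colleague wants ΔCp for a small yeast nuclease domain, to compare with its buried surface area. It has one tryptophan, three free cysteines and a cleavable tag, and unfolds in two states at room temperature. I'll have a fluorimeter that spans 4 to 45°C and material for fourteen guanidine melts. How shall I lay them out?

I'd be extending a description that holds under one condition to all the others. When an assumption like that is locked in, its errors have nowhere to go except the estimate. Feeding researchers meet this when they divide the pause after a meal by meal size: baseline waiting is assumed away, so small meals look too satisfying.

Here I'd be locking in two-state unfolding in the cold. If apparent ΔG stayed high there, the curve would look too shallow, and I'd infer too little surface exposed on unfolding.

Wild-type E. coli RNase H does just this below 15°C. Its plateau hangs on a single cysteine despite reductant, and the cysteine-free version gives no warning. With the mechanism unknown, I can't assume the effect, its direction or its cutoff carries over, so I'll check our actual construct. I'll run duplicates at 4, 10, 15, 22, 30, 37 and 45°C, leaving cold samples overnight, then fit the warmer points and extrapolate downward. Any cold range that strays systematically beyond replicate and prediction uncertainty gets reported and excluded. Cold points that agree stay in.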